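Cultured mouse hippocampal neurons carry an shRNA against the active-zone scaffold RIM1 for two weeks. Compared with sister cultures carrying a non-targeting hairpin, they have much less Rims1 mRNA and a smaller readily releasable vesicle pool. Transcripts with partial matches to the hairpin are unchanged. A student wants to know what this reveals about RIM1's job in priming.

**Has only one gene been perturbed?**

That is unknown. Sequence checks overlook functional partners, which can decline nearly as far as if targeted themselves. In flies, silencing Rbp can remove about half the unc-13 message.

**What should be measured next?**

Quantify Munc13-1, RIM-binding proteins and presynaptic calcium channels by qPCR and synaptic staining in both groups. The fly evidence is narrow, so mouse neurons need their own test.

**How would the answer change the conclusion?**

Any partner loss makes this a combined perturbation. Count a partner as spared only if its confidence interval rules out a meaningful decline.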